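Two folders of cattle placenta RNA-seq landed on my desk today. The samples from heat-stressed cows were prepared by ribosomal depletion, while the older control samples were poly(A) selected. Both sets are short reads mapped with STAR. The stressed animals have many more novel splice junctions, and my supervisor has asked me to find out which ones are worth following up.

Ordinarily I would keep well-anchored, canonical junctions seen in several animals, but introns that STAR invents between similar neighboring repeats pass those tests too. Depletion retains more repeat-rich RNA, so preparation alone could inflate the stressed group. I'll run EASTR on both folders to compare the sequences surrounding each junction's ends and count their genomic copies. After removing alignments for flagged junctions, which have matching, multicopy flanks, I'll report both flagged fractions and count again. Even then, I need matched preparations before I can blame heat for whatever remains.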